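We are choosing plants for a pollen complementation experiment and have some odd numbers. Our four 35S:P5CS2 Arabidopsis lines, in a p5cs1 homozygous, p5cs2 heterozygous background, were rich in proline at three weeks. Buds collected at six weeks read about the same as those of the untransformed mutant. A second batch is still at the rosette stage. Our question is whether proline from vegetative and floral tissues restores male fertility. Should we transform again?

Proline produced through 35S-driven P5CS can disappear as Arabidopsis begins flowering, apparently because the transgene is silenced. New transformants could do the same, so keep your lines and try restoring their floral proline with mild salt.

As soon as the second batch starts flowering, water twice a week with 5.84 g NaCl per liter (100 mM), and continue throughout. Split the transgenics, untransformed mutants and wild type into treated and untreated sets. Pollen can tolerate this dose, but weaken it if treated wild type shows defects.

Only one group's experience supports the regime, so test recovery in at least three inflorescence samples per set. You need values near untreated wild type and well above the treated mutant, whose own proline may respond to salt. Check with a GUS reporter that promoter activity stays in the same tissues.

Then use flowers formed under treatment to score pollen shape and p5cs2 transmission onto wild-type pistils. Recovered proline may still not reach the grains, so add pollen-specific and tapetum-specific lines before generalizing.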